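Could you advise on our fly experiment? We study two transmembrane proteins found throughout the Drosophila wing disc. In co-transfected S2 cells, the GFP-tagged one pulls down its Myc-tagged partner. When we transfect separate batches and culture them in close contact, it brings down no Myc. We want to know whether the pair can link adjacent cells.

Your bait may need partner in its own membrane before it can engage a neighbour's, and separate transfections leave that out. Co-transfect the GFP bait with HA-tagged partner, then mix those cells with cells expressing only Myc-tagged partner. Precipitate GFP and blot for Myc, which alone identifies the neighbour's contribution. Compare Myc per recovered bait with your original mix, including bait-free, Myc-free and pooled-lysate controls. Signal confined to the new co-culture supports a complex that needs partner on both sides. There is little evidence on how widespread this is, so treat it as a possibility to test.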